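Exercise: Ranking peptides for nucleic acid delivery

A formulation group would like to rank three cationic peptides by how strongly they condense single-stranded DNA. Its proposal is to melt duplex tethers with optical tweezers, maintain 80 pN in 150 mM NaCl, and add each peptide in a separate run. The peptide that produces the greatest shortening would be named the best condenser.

Remove the complementary strand before ranking any peptide.

**1. How is that done?**

Attach both ends of one strand to the beads, set the force to 50 pN, and digest its partner with the exonuclease activity of T7 DNA polymerase. Exchange into the 150 mM NaCl buffer and make sure that no duplex plateau survives in a test pull. At 80 pN, measure the extension lost per nucleotide on adding a near-saturating amount of peptide, using a new tether each time.

**2. Why isn't overstretching enough?**

It leaves both strands available to the peptide, and at higher salt they may even stay paired as S-DNA. A second strand can dominate the result: the protein APOBEC3G, at 80 pN in 50 mM NaCl, shortens melted duplex roughly tenfold more than single-stranded DNA.

**3. Could the group simply divide its duplex readings by ten?**

No. The excess is not established for peptides or for this salt, and any excess might differ among the candidates and reorder them. The group should rank them by their shortening of digested tethers.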